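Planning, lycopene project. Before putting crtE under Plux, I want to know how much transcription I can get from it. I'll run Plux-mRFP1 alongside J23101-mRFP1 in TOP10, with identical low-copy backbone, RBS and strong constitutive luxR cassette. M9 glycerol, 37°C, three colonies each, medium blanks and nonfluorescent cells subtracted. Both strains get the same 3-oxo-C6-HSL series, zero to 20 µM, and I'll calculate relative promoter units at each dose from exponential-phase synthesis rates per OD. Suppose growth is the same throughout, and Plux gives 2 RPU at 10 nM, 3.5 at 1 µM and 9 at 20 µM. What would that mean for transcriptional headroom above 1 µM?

Taken literally, 9 over 3.5 would give me about 2.6 times more transcription above 1 µM. But the shape bothers me. A simple binding curve through my first two points has a midpoint near 8 nM and a ceiling just over 3.5, which is reasonable for abundant LuxR. A hundredfold increase in ligand would have bought only 75 percent more output, so why would another twentyfold buy nearly 160 percent?

Could the reporter do that? Both strains share mRFP1 and its RBS, so slow maturation should largely cancel, and equal growth removes differences in dilution. The transcripts may have different leaders, but that should contribute a fixed factor across doses. A general change in plasmid copy number or a solvent effect on translation should also mostly divide out.

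What doesn't divide out is something that affects the two promoters differently. I'm using J23101 measured at each dose, so RPU tracks Plux only while that reference holds still. My reference cells also make plenty of LuxR, which the ligand stabilises. High doses might keep increasing active LuxR after the lux box is full, and the surplus could bind DNA elsewhere or compete for polymerase, hurting a constitutive promoter more than one that LuxR recruits polymerase to. If J23101 fell to about 39 percent of its rate at 1 µM, a completely flat Plux would read 9. Unchanged growth argues against a global collapse, but doesn't establish that this one promoter is steady. I can't be sure of that mechanism, and a real second rise remains possible.

Fortunately, the same plate will separate them. I'll plot each strain's synthesis rate per OD on its own, scaled to the zero-dose reference, and credit extra transcription only if Plux itself climbs. On the ratios alone, I read this as no demonstrated headroom above 1 µM. I'm moderately confident the promoter is already saturated there, and I'll design the crtE induction range to end at that dose.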